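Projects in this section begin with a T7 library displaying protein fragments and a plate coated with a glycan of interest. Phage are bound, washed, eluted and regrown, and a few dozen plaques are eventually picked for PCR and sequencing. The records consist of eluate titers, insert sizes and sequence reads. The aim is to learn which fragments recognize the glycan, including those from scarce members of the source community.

Calculate the number of rounds before starting, and allow eight for rare clones.

1. Estimate the starting fraction f. One clone in an even library of 10⁸ starts at 10⁻⁸, which sets how far it must climb.
2. Assume a net enrichment, E, of 10–15 per round, because multivalent display and sugar elution do not guarantee large gains. Support for this figure is limited, so check it by tracking a known binder diluted into insertless phage.
3. Compute n = log(target odds / starting odds) / log(E), with odds of f/(1−f). Aim for 10%, which a few dozen plaques will reveal. This takes about three rounds from 10⁻⁴, five from 10⁻⁶, and six or seven from 10⁻⁸.
4. Continue through empty early screens. The customary three rounds leave the rarest of these clones at around one in 30,000 or less.
5. Store every round, since prolonged selection narrows the pool and cannot rescue outcompeted clones.
6. Sequence inserts of recurring size and test the purified proteins, because neither rising titer nor enrichment proves binding.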